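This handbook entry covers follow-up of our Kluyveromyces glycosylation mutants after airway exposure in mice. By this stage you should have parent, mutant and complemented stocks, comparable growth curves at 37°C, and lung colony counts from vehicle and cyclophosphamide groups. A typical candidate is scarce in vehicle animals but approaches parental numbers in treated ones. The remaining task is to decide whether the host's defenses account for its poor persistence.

A quick verdict of immune clearance could mislabel a strain that simply cannot grow at 38°C. Mice move from around 36.5°C by day to nearly 38°C at night. Cyclophosphamide can lower that by about 1°C, selectively relieving a heat-sensitive mutant.

1. Grow all three strains at 30, 36, 37, 38 and 39°C to cover routine culture, the host's range and an upper margin. Run liquid curves and agar dilution spots, because either may understate the defect.

2. Place a calibrated probe in medium-filled central and edge wells, aiming for ±0.2°C. An instrument running one degree cool could conceal the phenotype.

3. Divide mutant growth rate by parent growth rate at each temperature in at least three independent runs. This allows for the parent slowing too. Map any decline in half-degree increments, and confirm that complementation repairs it.

4. Record core temperatures in both mouse groups during light and dark phases, before and throughout treatment, since daytime checks miss the peak. Suspect confounding if the growth ratio is lower at vehicle temperatures. Constant relative growth and viability across the recorded range make cooling an unlikely cause.

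5. Calculate each group's deficit as mean log10 parent burden minus mean log10 mutant burden. A smaller deficit under treatment demonstrates rescue, but even a significant interaction cannot tell cooling from immunosuppression.

6. Warm treated animals to control core temperatures to separate the causes. Rescue that disappears supports cooling, while rescue that remains supports immunity or another drug action. Alternatively, deplete specific immune cells, verifying both effective depletion and unchanged temperature.

The thermal explanation has thin support and has not been confirmed by warming, and both causes may contribute. Base your report on the threshold and cooling measured in our own strains and animals.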